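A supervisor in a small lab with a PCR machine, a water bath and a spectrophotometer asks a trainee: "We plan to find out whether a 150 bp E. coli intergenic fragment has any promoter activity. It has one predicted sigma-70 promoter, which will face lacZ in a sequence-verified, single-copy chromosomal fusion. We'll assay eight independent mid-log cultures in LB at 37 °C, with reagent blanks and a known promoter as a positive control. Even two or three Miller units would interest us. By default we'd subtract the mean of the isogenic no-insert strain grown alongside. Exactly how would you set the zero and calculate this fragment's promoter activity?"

Subtracting the no-insert strain assumes that adding the fragment leaves background expression unchanged. For a promoter giving hundreds of Miller units, a small violation hardly matters. Here, a shift of two units would be the whole result.

Single-copy integration removes plasmid copy-number variation, sequencing excludes a faulty junction, and the positive control checks the chemistry. Eight cultures with long incubations should resolve a few units, provided debris is spun out before reading. Reagent blanks incubated equally long cover spontaneous ONPG hydrolysis.

None of that makes the two backgrounds equal. Any transcription arriving from upstream must now cross an extra 150 bp, which can change termination, message stability or translation of lacZ. An upstream terminator would reduce this, but could still leak at the level we care about. The fragment could thus raise expression without initiating anything, or lower background enough to hide a real promoter. Replication would only make that bias more precise, and reversing or scrambling the insert would introduce different sequence effects.

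Because there is just one predicted promoter, a much closer zero is available through PCR mutagenesis. Changing the conserved second and sixth bases of its −10 hexamer, for example TATAAT to TGTAAG, should abolish initiation while preserving length and almost all the sequence.

I would build that mutant at the same locus, verify by sequencing that it creates no new promoter-like motif, and grow eight cultures alongside the intact fusion. For each cleared, blank-corrected reaction, Miller units are 1000 × A420 divided by the product of minutes, millilitres of culture and OD600. Activity is the intact mean minus the mutant mean, with a Welch 95% confidence interval and no rounding of negative values to zero. An interval above zero supports activity from the predicted promoter, while one spanning zero sets an upper limit without excluding an unpredicted start elsewhere. Keep the no-insert strain as a background check, but use the mutant as the zero, because the default risks an error as large as the signal you want.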